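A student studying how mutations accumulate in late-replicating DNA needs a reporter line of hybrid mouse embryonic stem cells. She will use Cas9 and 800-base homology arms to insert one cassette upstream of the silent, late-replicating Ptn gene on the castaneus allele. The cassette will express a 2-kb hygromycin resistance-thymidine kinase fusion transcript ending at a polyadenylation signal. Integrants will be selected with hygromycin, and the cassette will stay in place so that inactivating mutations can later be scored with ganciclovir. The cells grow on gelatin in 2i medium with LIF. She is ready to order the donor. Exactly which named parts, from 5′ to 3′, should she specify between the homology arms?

The cassette has two jobs that pull against each other. It must make enough protein for selection in a silent domain, yet leave that domain replicating late. A few kilobases are tiny beside a domain of hundreds, but forks travel roughly 2 kb per minute, so one newly favoured early origin could copy the reporter within minutes. Promoter activity matters more than insert size.

Hygromycin resistance saturates at modest expression, and a single moderately expressed thymidine kinase gene is normally enough for ganciclovir killing. CAG or EF1α would therefore buy little while increasing the risk of advancing replication. PGK should suffice. The human version is compact and shares less sequence with endogenous mouse Pgk1, although neither version is guaranteed to leave timing alone. A promoterless trap would fail at a silent gene, and an inducible promoter would need an added transactivator.

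Transcript length also matters. Two kilobases is little, but readthrough into Ptn could extend transcription over roughly 100 kb. A strong polyadenylation signal, with the cassette pointing away from Ptn, largely removes that concern. Insulators and chromatin-opening elements could alter the environment she wants to study, and recombinase sites serve no purpose in a permanent cassette.

Silencing could easily outpace mutations arising at around one per million divisions. Low methylation in 2i helps, and keeping hygromycin on until accumulation begins clears existing silent cells. Later silencers will be distinguishable when she sequences resistant clones, so this does not justify a stronger promoter.

Specify, 5′ to 3′, the human PGK1 promoter, a Kozak sequence, the HygR–HSV thymidine kinase fusion with its stop codon, and the bovine growth hormone polyadenylation signal, pointing away from Ptn. I am confident about selection, but only moderately sure the locus will stay late. Because earlier replication is a risk, confirm castaneus-specific timing against the untargeted allele before accumulating mutations.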